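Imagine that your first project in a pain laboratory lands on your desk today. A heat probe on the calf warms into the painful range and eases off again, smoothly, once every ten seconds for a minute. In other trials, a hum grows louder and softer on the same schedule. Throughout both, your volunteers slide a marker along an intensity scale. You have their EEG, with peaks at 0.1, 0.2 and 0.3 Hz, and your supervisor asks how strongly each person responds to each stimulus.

If you have learned frequency tagging, you will want to add those peaks together. But ask yourselves what else repeats every ten seconds. The volunteer is judging and moving, and that task can put peaks at the harmonics while barely touching the fundamental. Add them in, and you credit the senses with the work of rating. So your default is the fundamental by itself.

To justify anything more, you need a control. Present the same heat and hum with no rating, and keep your high-pass filter at roughly 0.02 Hz or below. Compare the conditions at every frequency separately. Only a harmonic that is still there without rating may be included, and you take its size from those unrated trials. If you have no such trials, show the harmonics separately as possibly task-related, and call even the fundamental provisional.

Now, before computing any spectra, look at the traces. A swelling hum can set off a brief response on every cycle, and a Fourier transform will make that look like a slow wave. Call your trial s0. Take a half-second moving mean, and call that s1. Give s1 a two-second median filter, then a Gaussian one second wide at half maximum, and call that s2. You analyze s0 minus s1 plus s2. Suit the windows to your transients, keep them well under a cycle, and treat every condition alike.

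Next, at a cluster chosen in advance, say Cz and its neighbors against the average reference, transform each six-cycle trial and average the log power. Your score is the value at 0.1 Hz minus the mean of the two bins one sixtieth of a hertz away. Is it above zero across people? Then turn each trial's phase into a unit vector, average the vectors, and take the length. Does that coherence exceed what random phases give?

Expect painful heat to pass. The hum may well fail, and then you write "no reliable response" and leave the harmonics out. The evidence is still slim, though. Slow sound might sometimes entrain, and rating might sometimes shift the fundamental, which your own control lets you check.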